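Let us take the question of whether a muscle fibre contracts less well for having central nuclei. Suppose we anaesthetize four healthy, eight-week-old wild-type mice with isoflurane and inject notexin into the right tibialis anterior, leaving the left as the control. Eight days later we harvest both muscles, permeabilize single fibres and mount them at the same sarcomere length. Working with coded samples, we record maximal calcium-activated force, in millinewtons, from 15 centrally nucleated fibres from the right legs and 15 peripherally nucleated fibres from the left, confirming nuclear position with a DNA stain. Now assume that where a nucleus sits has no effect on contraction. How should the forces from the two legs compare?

If nuclear position has no effect, we might expect the legs to match. For that to follow, though, the fibres must be alike in the other things that determine force, so we need to ask what else notexin has changed.

Notexin destroys mature fibres, which satellite cells then rebuild. New myotubes appear at roughly three to four days and need several weeks to regain their full size. At eight days, our centrally nucleated fibres are therefore only a few days old. They are thin, still assembling myofibrils, and probably still replacing developmental myosin with adult forms. The fibres from the left leg are mature.

Is that difference large enough to matter? Maximal force depends on the number of cross-bridges acting in parallel, so it scales approximately with cross-sectional area, and we are recording millinewtons with no correction for size. As a rough illustration, a regenerating fibre with 70% of the control diameter has half the area and gives about half the force, even if its contractile machinery is perfect. Immature myofibrils would push the force lower still. Matching sarcomere length and coding the samples cannot remove this difference, because in selecting central nuclei we have also selected young fibres.

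Dividing force by cross-sectional area would account for size, although it would leave the difference in maturity. To get closer to the effect of nuclear position, we should also wait a couple of months, when regenerated mouse fibres have matured but largely retain their central nuclei, and compare fibres of similar size and myosin type.

In the eight-day experiment, we should expect the centrally nucleated fibres from the right legs to produce substantially less force than those from the left, even though the position of their nuclei does them no harm.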